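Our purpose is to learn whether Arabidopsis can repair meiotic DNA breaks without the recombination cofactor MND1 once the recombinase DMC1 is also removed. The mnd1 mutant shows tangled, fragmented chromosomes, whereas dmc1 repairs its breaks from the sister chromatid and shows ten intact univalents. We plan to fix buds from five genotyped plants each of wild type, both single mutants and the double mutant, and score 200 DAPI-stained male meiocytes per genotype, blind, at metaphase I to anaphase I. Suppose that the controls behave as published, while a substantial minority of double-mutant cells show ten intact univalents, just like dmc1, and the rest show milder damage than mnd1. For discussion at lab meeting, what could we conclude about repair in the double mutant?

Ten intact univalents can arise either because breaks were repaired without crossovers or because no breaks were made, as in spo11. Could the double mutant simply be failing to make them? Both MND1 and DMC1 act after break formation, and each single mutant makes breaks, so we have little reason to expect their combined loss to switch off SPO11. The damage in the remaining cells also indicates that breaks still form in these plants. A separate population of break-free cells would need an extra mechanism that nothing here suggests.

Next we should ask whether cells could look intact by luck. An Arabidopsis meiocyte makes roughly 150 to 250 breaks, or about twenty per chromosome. Escaping all of those by chance is implausible, but a chromosome need not have continuous DNA to look whole. What else could keep it together between metaphase I and anaphase I? Each chromatid is bound to its sister by cohesin, so the sister could act as a splint across a break. Some pieces should come loose when the arms are released, yet the sisters stay joined near their centromeres until anaphase II. Our scoring stops before any chromatid has to travel alone. Nor does mnd1 settle the matter, since detecting gross tangles does not show that we can detect subtler lesions. Fortunately, these meiocytes continue dividing despite damage, so we can look later.

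For lab meeting, we should report milder damage in the first division and leave repair undecided. We should extend blind scoring to roughly fifty anaphase II cells per genotype, with seed set as a cross-check. A substantial fraction still resembling dmc1 would support repair in those cells, whereas nearly universal fragmentation would show that it remains defective. Either result is plausible, and the planned images cannot distinguish them.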